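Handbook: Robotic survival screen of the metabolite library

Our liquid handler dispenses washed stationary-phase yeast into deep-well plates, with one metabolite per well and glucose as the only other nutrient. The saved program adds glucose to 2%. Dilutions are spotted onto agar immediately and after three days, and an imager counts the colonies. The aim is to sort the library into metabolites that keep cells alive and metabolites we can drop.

1. Dispense a 0–110 mM glucose gradient without metabolites first, because published thresholds may not transfer to your plates.
2. Reprogram the robot to the smallest concentration giving maximal killing within the imager's counting range, probably about 10 mM. The default kills no better and can conceal thousandfold rescue.
3. Duplicate the library at 2% to see which rescues withstand excess sugar.
4. Score wells as log10(surviving fraction / metabolite-free surviving fraction) at matching glucose.
5. Compare both scores before dropping anything, since metabolites working only in low glucose are dose-dependent hits.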